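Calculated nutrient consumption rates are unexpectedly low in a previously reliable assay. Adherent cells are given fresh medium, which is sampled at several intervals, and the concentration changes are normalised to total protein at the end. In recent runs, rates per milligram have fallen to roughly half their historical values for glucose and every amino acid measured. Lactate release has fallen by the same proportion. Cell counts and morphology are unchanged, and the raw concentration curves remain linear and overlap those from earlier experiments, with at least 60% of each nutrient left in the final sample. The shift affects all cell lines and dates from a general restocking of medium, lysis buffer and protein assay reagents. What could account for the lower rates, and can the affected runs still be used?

Your protein readings have almost certainly doubled. Unchanged concentration curves and cell counts mean the cells are behaving as before, leaving the denominator to explain the uniform shift.

Check the BSA standard first, since a 1 mg/mL stock diluted as though it were 2 mg/mL gives exactly this result. Next comes lysis buffer interference, from reducing agents in BCA or detergents in Bradford, which needs buffer-matched standards or a compatible assay. The new buffer could also extract more protein, making the historical rates overestimates.

On one plate, compare the new standard with an independent one, each in water and lysis buffer, including blanks. Disagreement between standards implicates the stock, while a raised blank or altered slope in buffer indicates interference. If both pass, lyse sister wells with the old and new formulations to compare extraction.

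The runs are usable. Recalculate if the standard concentration was entered wrongly, or reassay saved lysates. Failing that, normalise to cell counts or use a conversion factor measured on sister wells, recording the correction rather than simply doubling the rates. Freeze aliquots of a reference lysate to check future reagent changes.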